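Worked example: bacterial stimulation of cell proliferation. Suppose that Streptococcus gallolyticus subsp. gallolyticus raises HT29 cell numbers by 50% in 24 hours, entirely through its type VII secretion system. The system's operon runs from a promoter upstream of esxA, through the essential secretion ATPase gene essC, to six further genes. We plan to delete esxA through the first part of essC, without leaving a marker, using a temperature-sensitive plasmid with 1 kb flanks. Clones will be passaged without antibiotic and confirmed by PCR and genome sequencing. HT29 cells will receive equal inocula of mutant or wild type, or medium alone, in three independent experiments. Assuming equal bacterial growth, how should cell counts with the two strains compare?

Let's set the medium-only count at 100, which puts wild type at 150. Our deletion removes esxA and disables the essential ATPase, so the mutant cannot secrete through this system.

Could the deletion also disturb the six downstream genes? Leaving no marker and retaining the promoter makes that less likely, although the junction could still affect translation or transcript stability. But even complete silencing would only further disable a system that is already inactive. To change our prediction, those genes would need a separate effect on HT29 numbers, and we have assumed that the stimulation runs entirely through secretion. Polarity would matter if we tried to credit one particular gene.

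Now, what does the count respond to? It reflects division, death and retention of cells during handling. Bacteria are too small to be readily mistaken for HT29 cells, but they can consume nutrients and acidify the medium. With equal growth, both strains impose about the same burden. Heavy overgrowth could pull the mutant wells below the medium control, but a net 50% gain with wild type argues against seriously hostile conditions. If secretion played no part, we would see about 150 with both strains, so the comparison can distinguish the two possibilities.

We therefore expect about 150 with wild type and about 100 with the mutant, close to medium alone. Wild-type wells should contain roughly 1.5 times as many cells, meaning that the mutant gives one-third fewer and loses the stimulation because type VII secretion is disabled.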